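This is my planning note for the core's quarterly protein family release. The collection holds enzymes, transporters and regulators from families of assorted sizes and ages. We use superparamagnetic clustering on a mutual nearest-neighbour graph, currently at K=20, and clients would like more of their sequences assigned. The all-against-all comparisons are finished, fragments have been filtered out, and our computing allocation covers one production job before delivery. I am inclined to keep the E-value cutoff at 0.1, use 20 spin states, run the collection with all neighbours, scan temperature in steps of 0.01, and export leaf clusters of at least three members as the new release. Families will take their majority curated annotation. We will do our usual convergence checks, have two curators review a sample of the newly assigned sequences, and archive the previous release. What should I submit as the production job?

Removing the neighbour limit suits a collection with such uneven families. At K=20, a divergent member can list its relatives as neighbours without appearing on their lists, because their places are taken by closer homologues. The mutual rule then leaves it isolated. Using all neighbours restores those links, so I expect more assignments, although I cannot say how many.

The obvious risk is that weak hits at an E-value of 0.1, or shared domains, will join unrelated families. Sparse bridges may melt before family cores do, but would our checks notice if some held? Convergence shows only that the simulation has settled, and the curators see only sequences that were previously unassigned. Meanwhile, everything already placed would be clustered again with extra links. Those assignments could deteriorate even while the newcomers looked excellent, and nobody would be looking at them. How much they would suffer is uncertain, which is a poor gamble with one job before delivery.

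The wider neighbourhood should therefore be used only to extend the release. I will submit a staged job that holds the K=20 families fixed, substitutes one central representative for each, and clusters these with the leftover sequences. It will step through K=20, 64 and all neighbours, fixing new leaves as they form, with the other settings as drafted. Every sequence keeps its earliest assignment, even if its representative later groups with another family's. Curators will sample each step's additions, and we will stop accepting them where accuracy becomes inadequate.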